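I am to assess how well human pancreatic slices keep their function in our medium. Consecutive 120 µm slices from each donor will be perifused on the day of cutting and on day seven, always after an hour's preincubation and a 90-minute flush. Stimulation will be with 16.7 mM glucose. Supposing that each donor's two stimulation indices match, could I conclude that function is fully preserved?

Variation among donors is the obvious objection, but each is compared only with themselves. What bothers me is that just one of the time points comes hours after an injury. Living tissue reacts quickly to damage, and its normal activity can sink while it does. Chick retina cut for recording can lose light responses across a whole piece when a wave of depolarisation spreads from a corner, probably set off by slight injury.

The mechanism needn't be the same for my first reading to be low. If it is, a week of real decline could bring the slices to that same value, and I would report a loss as perfect preservation.

So a match wouldn't establish the claim. Slicing transiently depresses glucose-stimulated insulin release, probably as a stress response, and my washes are unlikely to undo that. There is no correction factor to apply. I'll keep the baseline slices for about 24 hours at 30 °C on gas-permeable dishes, feeding them every 8–12 hours, then perifuse them and judge day seven against that.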